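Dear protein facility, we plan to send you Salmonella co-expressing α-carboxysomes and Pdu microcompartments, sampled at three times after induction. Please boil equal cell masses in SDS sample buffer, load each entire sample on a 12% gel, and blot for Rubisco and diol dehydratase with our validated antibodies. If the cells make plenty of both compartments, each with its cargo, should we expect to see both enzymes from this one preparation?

Thanks for the details. Whenever one preparation has to represent two kinds of particle, we ask what it leaves behind, because a step that favours one kind can make the other seem absent. That happens when these compartments are purified: the carboxysome procedure gives Rubisco without detectable dehydratase activity, and the Pdu procedure gives the reverse. A survey of purified particles therefore needs a split culture, both protocols and both assays on each product.

Such selection requires a discarded fraction, however, and you are loading everything. Boiling in SDS takes both shells apart, and their contents enter the same lane. Expect bands for both enzymes. We will prepare one sample per time point as requested, with our usual loading control.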